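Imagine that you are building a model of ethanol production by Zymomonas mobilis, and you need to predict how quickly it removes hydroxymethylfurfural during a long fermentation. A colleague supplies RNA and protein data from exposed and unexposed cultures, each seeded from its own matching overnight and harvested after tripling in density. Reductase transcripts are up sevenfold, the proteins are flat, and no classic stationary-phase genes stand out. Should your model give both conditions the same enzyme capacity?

Before you fix that parameter, ask when the control made its enzyme. One third of its biomass dates from the overnight. There, fermentation products may have induced the very same reductases, while the exposed overnight removed its aldehyde and eased off. Matching the media cannot prevent that reversal, and it needs no classic stationary-phase signature.

For a stable enzyme, the ratio is [fT + (1 − f)r] / [fC + (1 − f)]. Here f is one third, r is the mRNA ratio, assumed constant, and T and C are exposed and control inoculum levels relative to steadily growing controls. Suppose T is 2 and C is 14. You get exactly one, although continued growth and exposure would give seven. Your model would treat a temporary coincidence as permanent.

Those values are only illustrative, so have both inocula measured. Then take your capacities from cultures kept exponential for log2[(C − 1)/0.1] doublings, about seven here. Add post-transcriptional control only if the gap persists, the enzyme turns over quickly, or inheritance cannot explain the measurements.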